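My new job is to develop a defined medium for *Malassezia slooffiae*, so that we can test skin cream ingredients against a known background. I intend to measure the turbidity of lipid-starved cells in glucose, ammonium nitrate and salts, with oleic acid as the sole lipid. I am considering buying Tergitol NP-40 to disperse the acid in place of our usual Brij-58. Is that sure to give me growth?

I need to compare carriers on this isolate before committing to one. That means 1% Tergitol NP-40, 1% Brij-58 and no detergent, each with and without 1 mM oleic acid, plus modified Dixon medium as a positive control.

The answer is no, it isn't certain. Tergitol supports growth on oleic or palmitic acid in reference strains of *M. furfur* and *M. pachydermatis*, without supporting it alone, but my species may rank the carriers differently. Simply staying with Brij risks rejecting a good nutrient, though. Starved *M. furfur* can fail to grow on oleic acid in Brij in minimal medium, and nobody knows why.

If my cells grow without lipid, I will wash or starve them further. If they grow only in Dixon medium, I will try palmitic acid or 2 g/l ox bile in Tergitol, or enrich the base. If nothing grows, I need a new inoculum. I will order Tergitol and adopt it if growth with oleic acid clearly exceeds growth with the detergent alone.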